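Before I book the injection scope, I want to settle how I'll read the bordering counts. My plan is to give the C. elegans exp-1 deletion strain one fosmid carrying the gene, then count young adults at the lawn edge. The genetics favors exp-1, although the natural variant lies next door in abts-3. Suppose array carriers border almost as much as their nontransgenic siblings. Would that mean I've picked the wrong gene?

I couldn't conclude that. A whole fosmid feels generous, yet neither WRM0620bF02 nor WRM066cE09 rescues this behavior effectively by itself. Combined, they span 70 kb and rescue consistently.

I mustn't attribute that to length alone, since combining them also doubles the fosmid DNA and adds neighboring genes. Separating amount from sequence would take a comparison of single clone and pair with gene dose and total DNA held equal.

First I need working rescue. I'll order both, inject 10 ng/µL of each plus Pelt-2::GFP at 4.5 ng/µL, and score bordering and aggregation in three or more independent lines.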